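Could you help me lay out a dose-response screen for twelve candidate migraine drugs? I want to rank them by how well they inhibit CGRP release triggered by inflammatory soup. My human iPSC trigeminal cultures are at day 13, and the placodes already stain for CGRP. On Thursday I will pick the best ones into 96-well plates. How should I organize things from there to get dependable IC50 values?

A ranking from those plates would mostly reflect ELISA noise, because there would be little release to inhibit. Picked placodes lose their early CGRP and turn non-peptidergic, apparently because they need a signal from the flat cells around them.

The crucial change is to transfer the entire culture on Thursday. Make a gentle single-cell suspension with Accutase and plate 200,000 total cells/cm² on Matrigel. Use medium with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. That means 64,000 cells per 0.32 cm² well, but try densities on either side, since the scaling is extrapolated and the protocol is only lightly validated.

At day 55 or later, qualify the batch. Soup for 24 hours should give about three to five times vehicle release. Check that 80 mM KCl for four hours evokes release, and that 10 µM sumatriptan, present from one hour before soup onward, suppresses it.

Only then run your dilution series, holding forskolin constant, and fit inhibition of the release above vehicle.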